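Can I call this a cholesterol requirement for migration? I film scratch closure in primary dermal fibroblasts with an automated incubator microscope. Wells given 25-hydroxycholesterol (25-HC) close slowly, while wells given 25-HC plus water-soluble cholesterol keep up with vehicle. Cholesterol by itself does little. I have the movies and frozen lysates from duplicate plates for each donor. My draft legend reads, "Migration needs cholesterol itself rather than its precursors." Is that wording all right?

Soluble cholesterol given with 25-HC can switch repressed SREBP-2 target genes back on, although textbook feedback predicts deeper repression. Your legend assumes the fibroblasts migrated with synthesis still shut down, and the movies cannot show that.

Use your lysates to run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7 in all four treatments, above all the combination. Subtract the reference Ct from each target Ct to get ΔCt, calculate 2^(−ΔCt), and divide by the same donor's vehicle value.

If expression stays low in the wells that recovered, cholesterol probably bypassed the block. If expression rebounds, closure could reflect cholesterol supply, restarted synthesis or neutralised 25-HC, so precursors remain in play. In that case, write, "Cholesterol counteracted 25-HC, and migration tracked expression of the biosynthesis pathway." A statin titration with and without mevalonate would then test the pathway independently.

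The rebound is known from activated T cells and is unexplained. Fibroblasts may behave differently, which your lysates will tell you.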